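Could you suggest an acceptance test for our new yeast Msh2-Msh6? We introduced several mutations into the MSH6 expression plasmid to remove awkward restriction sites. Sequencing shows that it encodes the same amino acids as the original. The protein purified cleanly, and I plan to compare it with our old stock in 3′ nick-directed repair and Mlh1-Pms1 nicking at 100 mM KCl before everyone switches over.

Your usual buffer will do. Testing at a second salt concentration matters when an altered protein might have a weakness that 100 mM KCl conceals. Your changes are silent, so you are simply checking a new batch of wild type.

Titrate the old and new stocks side by side in both assays, balancing the storage buffer across tubes. Include reactions without Msh2-Msh6 and without Mlh1-Pms1. Over three runs, calculate (new − background)/(old − background) at amounts below saturation. If the stocks agree within your normal variation between batches, go ahead and switch.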